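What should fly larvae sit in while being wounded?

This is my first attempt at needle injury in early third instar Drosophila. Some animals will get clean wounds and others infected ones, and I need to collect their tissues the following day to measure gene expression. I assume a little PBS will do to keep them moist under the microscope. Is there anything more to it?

Use mineral oil. These larvae are pressurized, and piercing them in PBS often ejects gut and fat body regardless of technique, spoiling them for sampling. Apply any bacteria first with a quick dip, then make the wound beneath the oil. Set the larvae, still in oil, on ice for ten minutes before they go back on food, and handle uninjured controls likewise. Oil's ability to keep organs inside is a practical observation with an untested mechanism, so try a few animals and check for protruding tissue and survival overnight.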